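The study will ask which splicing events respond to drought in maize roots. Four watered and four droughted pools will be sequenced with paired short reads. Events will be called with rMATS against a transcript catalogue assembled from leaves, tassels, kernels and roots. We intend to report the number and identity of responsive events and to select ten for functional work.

Significance alone will not qualify an event for reporting. Catalogue isoforms that a sample does not express can lengthen an rMATS list with both real events and absent structures, some of which survive stringent P cutoffs. We will therefore establish how far, if at all, this affects our roots.

The same alignments will be analysed twice, once with the whole catalogue and once with isoforms expressed under either watering regime. After matching events by coordinates, we will examine about 20 significant calls found only with the whole catalogue. Each must show split reads at every defining junction, including both sides of a cassette exon, with treatments pooled. The reduced catalogue will serve as a diagnostic, since heavy pruning loses real events.

If the additional calls are scarce or well supported, we will report the whole-catalogue rMATS results. Otherwise we will use EventPointer BAM, which makes fewer false calls with surplus annotation, and budget roughly 30 times the computing time. The ten selected events will be confirmed by RT-PCR before functional work begins.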